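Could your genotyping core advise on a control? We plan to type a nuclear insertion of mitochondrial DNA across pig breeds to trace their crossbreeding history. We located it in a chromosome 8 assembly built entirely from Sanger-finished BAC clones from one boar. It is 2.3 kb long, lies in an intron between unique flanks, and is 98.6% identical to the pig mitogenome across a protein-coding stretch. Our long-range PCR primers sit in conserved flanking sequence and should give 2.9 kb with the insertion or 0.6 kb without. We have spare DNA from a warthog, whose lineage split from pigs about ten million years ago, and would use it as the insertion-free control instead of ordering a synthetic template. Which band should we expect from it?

The useful clue is the 1.4% difference between the insertion and the pig mitogenome. That suggests a recent transfer, well after pigs and warthogs separated, which would leave the warthog with an empty site. For it to give the long band, the insertion would have to be much older than it looks.

Could an old copy remain so similar? Nuclear DNA changes slowly, but the mitochondrial sequence against which you compare it keeps changing quickly. Over ten million years, the pig mitochondrial lineage alone should have accumulated several percent of change or more. A highly conserved ribosomal segment might disguise that age, but a protein-coding stretch has many synonymous positions free to vary. Your match is too close for that explanation to be comfortable.

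Could the insertion be an assembly mistake, with real mitochondrial DNA joined into the chromosome? That is a concern with short reads, but Sanger-finished BAC clones and unique flanks make it unlikely, and it would still predict a short warthog product. Using one boar leaves the frequency among breeds unknown, without making the insertion any older.

An ancestral polymorphism surviving in both species would again require an ancient insertion, which the sequence argues against. Later gene flow is improbable between such distant lineages, and an independent insertion into the same small interval is less likely still. Replacement of an old copy by newer mitochondrial sequence is conceivable, but nothing here points to it.

That leaves the ordinary assay problems. Primer mismatches could prevent amplification, although conserved flanks make this a small risk. Minor intronic insertions or deletions could shift the size slightly, but would hardly blur a gap of 2.3 kb. Abundant mitochondrial DNA should not interfere, because both primers bind nuclear sequence.

Expect the band at about 0.6 kb, and use the warthog DNA as your insertion-free control without ordering a synthetic template. Sequence that product once to confirm that the two flanks meet at the empty site. I am highly confident in this prediction, though it remains an inference from the insertion's apparent age until you run the sample.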